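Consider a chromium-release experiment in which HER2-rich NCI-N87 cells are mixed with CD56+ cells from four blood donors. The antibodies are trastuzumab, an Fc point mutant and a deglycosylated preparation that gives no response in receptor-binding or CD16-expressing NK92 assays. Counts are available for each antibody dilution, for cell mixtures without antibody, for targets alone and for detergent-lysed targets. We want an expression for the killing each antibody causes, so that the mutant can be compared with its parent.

Take the zero from effectors and targets without antibody, and leave the deglycosylated preparation's activity as an unknown. The reason follows from what contributes to each count.

Targets alone release S, and detergent releases M. If effectors lyse a fraction f, the expected count is X = S + f(M − S). Percentage specific lysis is therefore

L = 100 × (X − S)/(M − S).

This contains natural killing, B, and an antibody contribution at concentration c. For the parent, L = B + P(c), and for the deglycosylated preparation, L = B + D(c). Antibody-free wells measure B, so subtracting them recovers each contribution. Subtracting one antibody from the other instead gives P(c) − D(c), which is correct only if D(c) is zero.

A negative NK92 result cannot establish that. Suppose deglycosylation raises the required dose about 200-fold. A line needing around 100 ng/ml of parent would then need around 20 µg/ml, beyond a series ending at 1 µg/ml. Primary cells needing around 1 ng/ml would respond within it. At the top dose, D can approach 40% of P, and the wrong subtraction discards that share.

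Estimating both functions requires matching titrations within each donor, initially tenfold from 0.0001 to 1,000 ng/ml. Use about five overnight-rested effectors per target for three hours. After subtracting B, fit each antibody to

y = bottom + (top − bottom)/(1 + (EC50/c)^h),

where h sets the slope. Because donors differ, compare log EC50 differences and ratios of maxima within donors. Verify that P has both plateaus and that D vanishes at low doses. Without an upper plateau, top and EC50 are poorly determined, so report top-dose lysis and the concentration shift at equal lysis.

The algebra does not identify the cause of D. Test Fc dependence with F(ab')2 or CD16 blockade, alongside effector-free wells, and check purity, since one glycosylated molecule in 200 could give a similar shift. These magnitudes have narrow support and need remeasuring in other systems.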